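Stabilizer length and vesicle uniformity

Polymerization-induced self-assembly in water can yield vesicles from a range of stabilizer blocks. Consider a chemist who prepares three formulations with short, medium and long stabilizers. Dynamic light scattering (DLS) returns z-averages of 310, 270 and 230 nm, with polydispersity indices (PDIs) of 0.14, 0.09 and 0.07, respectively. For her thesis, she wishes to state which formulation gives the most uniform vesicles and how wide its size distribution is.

Neither statement can yet be made. PDI is extracted from a small departure from exponential decay, dominated by the brightest scatterers. A broad mixture of vesicles and spheres can score below 0.1 while a tighter population scores higher. Likewise, √PDI may be about double the real spread or may fall short of it.

First inspect all three formulations by transmission electron microscopy for mixed morphologies. Then record small-angle X-ray scattering near 1% w/w, starting below q ≈ π/R, where R is the radius at the membrane's midpoint. Uniform vesicles produce repeated fringes, whereas varied radii wash them out.

Fit a single-walled vesicle model with one Gaussian for R and another for membrane thickness T, accounting for instrumental smearing. Constrain the stabilizer's radius of gyration to Rg = √(contour length × Kuhn length/6). The fitted standard deviation over the mean, σR/R, supplies both the ranking and the width. Roughly 15% counts as relatively narrow, and 30% as broad.

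Finally, compare 2(R + T/2 + 2Rg) with the z-average, expecting DLS to read higher for broad samples. Agreement supports the size alone, and the spread should be reported as model-dependent.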